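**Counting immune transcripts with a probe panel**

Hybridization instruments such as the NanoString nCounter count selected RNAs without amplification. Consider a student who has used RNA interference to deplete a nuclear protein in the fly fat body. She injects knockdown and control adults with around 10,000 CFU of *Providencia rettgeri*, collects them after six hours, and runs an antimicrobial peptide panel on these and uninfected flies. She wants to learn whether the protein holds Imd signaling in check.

A transcript can report that a pathway is on without reporting that it is overactive. Under the student's conditions, Diptericins may show no change at all when an inhibitor is lost, possibly because they are already maximally induced. Precise counting cannot recover a difference that is absent from the RNA.

She should base her conclusion on *Attacin D* (*AttD*), which depends solely on Imd here and can exceed its usual infected level. After normalizing to housekeeping probes, she divides the infected knockdown count by the infected control count. A ratio reproducibly above one supports hyperactivation, while the uninfected samples show whether the baseline has also moved.

Input from Toll creates a second blind spot. Pickle represses transcription driven by Relish alone, so its loss leaves *Defensin* unchanged when both pathways drive that gene, as they do here. These dependencies vary with the stimulus. Even *AttD* takes both inputs after a mixture of heat-killed *Escherichia coli* and *Micrococcus luteus*.

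Laboratories do not all find the same patterns. Before accepting a negative result, she should verify that her panel detects excess *AttD* in infected *pirk* mutants.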